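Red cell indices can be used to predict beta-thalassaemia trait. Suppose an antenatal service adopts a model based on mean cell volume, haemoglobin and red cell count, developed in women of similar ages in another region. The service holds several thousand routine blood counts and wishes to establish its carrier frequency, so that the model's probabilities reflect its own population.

Iron deficiency also makes red cells small, and its frequency varies between regions. Non-carriers may therefore score differently here. Expectation-maximisation and confusion-matrix inversion amplify such differences into false carrier frequencies, while averaged predictions drift towards the training frequency. More blood counts cure neither bias.

Instead, establish carrier status by haemoglobin analysis in randomly chosen women, including those with normal indices. For expected frequency f and 95% margin d, test 3.84f(1 − f)/d² women. Multiply each predicted odds by the confirmed local carrier odds divided by the training odds, then check calibration against confirmed results.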